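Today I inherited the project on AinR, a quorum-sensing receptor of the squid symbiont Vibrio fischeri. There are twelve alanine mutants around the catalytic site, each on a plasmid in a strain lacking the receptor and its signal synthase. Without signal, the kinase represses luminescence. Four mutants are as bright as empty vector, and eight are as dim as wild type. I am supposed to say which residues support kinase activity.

The bright four need a blot to establish that receptor is present. The dim eight are the real work. I am tempted to call them unimportant, but leftover activity could hold the light fully off, and further luminescence readings would only repeat that answer. They stay unresolved until I have measured their autophosphorylation.

I will purify them first, with a reference and a phosphoacceptor histidine-to-alanine control. Since AinR carries a receiver domain, its accepting aspartate becomes alanine in all of these proteins. A reference time course with [γ-32P]ATP will tell me when labeling is linear. I will sample equal amounts of protein in that window, run SDS-PAGE, subtract background from the radioactive signal, and normalize to Coomassie staining, at least three times over.

My number is the mutant slope divided by the reference slope. I will start with an arbitrary cutoff of 0.5, provided it lies outside the spread of reference preparations. Dim mutants confidently below it count as important but masked. If one shows no labeling whatsoever, I should suspect my preparation or assay sensitivity, since it works in cells.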